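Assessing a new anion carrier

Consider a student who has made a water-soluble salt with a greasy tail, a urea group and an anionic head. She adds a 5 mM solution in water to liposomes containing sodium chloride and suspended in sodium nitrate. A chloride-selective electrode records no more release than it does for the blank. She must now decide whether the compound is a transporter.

Self-associating amphiphiles can show no chloride efflux from plain-water stocks yet be active from DMSO. She should therefore retest from the default stock, 5 mM in neat DMSO, added directly to stirred liposomes. Dosing starts at 10 mol% of lipid and rises by volume until matched solvent blanks leak. The evidence is mixed, however: 95:5 water/ethanol can match DMSO in pH-gradient assays, and the discrepancy is unexplained. She should compare all three solvents at one dose on one liposome batch, and report the stock solvent and concentration.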